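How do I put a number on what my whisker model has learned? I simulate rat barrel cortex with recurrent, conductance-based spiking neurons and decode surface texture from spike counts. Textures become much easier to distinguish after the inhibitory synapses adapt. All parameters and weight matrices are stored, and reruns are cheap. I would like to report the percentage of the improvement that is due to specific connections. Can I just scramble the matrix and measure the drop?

Decoding from a recurrent spiking network can improve simply because stronger inhibition keeps firing irregular and asynchronous. Random wiring at the right balance can therefore deliver nearly the full benefit of training. Scrambling cannot isolate that effect, because it also separates strongly excited cells from the inhibition fitted to them. The drop can even exceed the original improvement, giving you a percentage above one hundred.

Use an untrained network at the final balance as your reference.

1. Work out inhibitory strength as mean peak conductance (including weights) × decay time × |resting potential − reversal potential|. Do likewise for excitation, and call the inhibitory-to-excitatory ratio g. You need its starting and final values. If they are about equal, this reference will tell you little.

2. Sample new weights from the distribution you initialized with, and multiply the inhibitory ones by final g over starting g. This is the step to get right, because sampling learned values brings the scrambling problem back. Keep the whisker input the same and learning off. Should excitation have changed a lot, consider matching each connection type's mean instead.

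3. Verify that it behaves like the trained model during stimulation, looking at rates, interval variability, pairwise correlations and variance captured by the top principal components. Asynchronous irregular activity roughly means under 20 Hz, a coefficient of variation of 0.8–1.5, and mean correlation under 0.05. Resolve any mismatch by varying g, judging by activity alone.

4. Scramble within connection types as a separate condition, and inspect the same measures for damage.

5. Train a new decoder on each frozen network: initial, trained, reference and scrambled. Using held-out accuracy, your percentage is 100 × (trained − reference)/(trained − initial). Give an interval over seeds.

Don't assume it will be small. The evidence for that is limited to near-ceiling performance, and finer textures or tasks involving contact order may rely more on wiring, so test those as well.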